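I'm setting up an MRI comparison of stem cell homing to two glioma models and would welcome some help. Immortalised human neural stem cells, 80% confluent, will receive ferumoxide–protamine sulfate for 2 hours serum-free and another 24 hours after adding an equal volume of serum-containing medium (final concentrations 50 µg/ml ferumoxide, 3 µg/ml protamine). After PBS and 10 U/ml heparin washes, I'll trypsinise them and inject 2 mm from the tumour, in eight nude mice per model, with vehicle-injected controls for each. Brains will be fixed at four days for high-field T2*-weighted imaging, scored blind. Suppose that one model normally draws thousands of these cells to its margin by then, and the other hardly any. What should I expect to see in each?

Your images will report where the iron ends up, so it helps to follow it from the dish. Protamine complexes the particles and promotes their uptake into endosomes. Some complexes stick to the cell surface, but your heparin wash and trypsinisation should remove most of those, leaving little loose iron to inject.

Once inside, could the label harm the cells? It would have to kill most of them or largely stop migration to erase a difference of thousands versus hardly any. Your concentrations are ordinary, generally well-tolerated ones, and both models receive the same preparation, so that is unlikely. Four days allows only a few divisions at most, leaving ample iron per cell for high-field T2* imaging, and fixation keeps it in place.

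Many cells will stay at the injection site, and some will die there and pass their iron to macrophages. That deposit will look larger than it is, but its blooming would have to span nearly 2 mm to mimic homing, whereas I would roughly expect a fraction of that. Tumour bleeding can also look dark, and your vehicle controls give you that background for each model.

You should therefore see a dark injection deposit and needle track in both models. The strongly attracting model should also show clear dark spots or a patchy band at the tumour margin, probably heaviest on the side facing the injection, sometimes with a connecting trail. The other model's margin should resemble its vehicle controls, with perhaps an occasional spot.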